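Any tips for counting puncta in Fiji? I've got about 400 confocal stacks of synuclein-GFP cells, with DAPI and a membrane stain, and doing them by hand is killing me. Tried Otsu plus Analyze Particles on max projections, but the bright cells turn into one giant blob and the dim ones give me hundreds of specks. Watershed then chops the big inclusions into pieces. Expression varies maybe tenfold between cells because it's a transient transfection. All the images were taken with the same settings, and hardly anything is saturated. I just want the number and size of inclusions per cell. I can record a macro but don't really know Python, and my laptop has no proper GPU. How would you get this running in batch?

I'd segment the cells first, then threshold each against its own diffuse GFP. A single Otsu threshold can't cope with a tenfold expression range, and all of this will run as a Fiji macro without a GPU.

Enable the IJPB-plugins update site for MorphoLibJ. Blur and threshold the DAPI projection, label the nuclei, and use them as seeds for Marker-controlled Watershed on a lightly blurred membrane image, with a mask to exclude empty space. A few central slices often give cleaner borders than a full projection. Convert the labels to ROIs, for example with BIOP's Label Image to ROIs, and discard edge and untransfected cells.

On the GFP max projection, subtract the background measured outside cells and apply a Gaussian blur with a sigma of one pixel. For each ROI, measure the median and threshold a fresh copy at a multiple of it, starting at twice the median. Run Analyze Particles within that ROI with a minimum of about 0.2 µm² and at least four pixels. Leave out the binary Watershed, since that's what splits your inclusions. If dim cells still give specks, add a fixed minimum threshold above the noise. If an inclusion fills much of a cell, use the lower quartile as the baseline.

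Tune on about ten stacks covering all conditions and brightnesses, compare with blinded hand counts, then freeze the settings. Record one image, add a roiManager("select", i) loop, and paste it into the editor's Process Folder template, using Bio-Formats to open files and setBatchMode(true) for speed. Save an outline overlay per image and a row per cell with filename, count, inclusion area and median GFP, keeping cells with zero inclusions. That last measurement lets you compare cells at matched expression, which matters because expression itself drives aggregation.

If the loop becomes a chore, CellProfiler does the same job without code. Use 3D Objects Counter only if inclusions often overlap in z or you need volumes.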